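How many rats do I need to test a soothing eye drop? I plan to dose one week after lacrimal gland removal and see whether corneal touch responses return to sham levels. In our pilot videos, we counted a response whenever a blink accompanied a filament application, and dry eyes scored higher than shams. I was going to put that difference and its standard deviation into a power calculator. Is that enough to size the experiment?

Rescore the pilot first, because your effect could have the wrong sign. At one week, dry eyes can blink less under pressure yet so often on release that pooled counts suggest hypersensitivity. Evidence is sparse, but your videos can tell you.

Mark contact and tip departure. Calculate the percentage of valid applications with closure beginning between them, the percentage with closure only immediately afterward, and their sum. Base your sample size on the first score and its variability. If it lies below sham, returning to normal means increasing pressure responses, so reconsider your hypothesis before ordering animals.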